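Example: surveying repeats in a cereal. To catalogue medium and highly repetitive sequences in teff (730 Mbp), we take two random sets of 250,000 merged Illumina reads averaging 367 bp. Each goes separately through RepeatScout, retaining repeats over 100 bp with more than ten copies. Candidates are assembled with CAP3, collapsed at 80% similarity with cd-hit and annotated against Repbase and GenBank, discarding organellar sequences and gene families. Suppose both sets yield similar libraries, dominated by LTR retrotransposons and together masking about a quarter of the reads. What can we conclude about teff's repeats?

Each set contains about 92 Mbp, or 0.13-fold genome coverage. A single-copy segment is therefore sampled about 0.13 times, a 100-copy repeat 13 times and a 1,000-copy repeat 130 times. The threshold of more than ten copies corresponds to roughly 80 to 90 genomic copies, which suits a survey of medium and highly repetitive DNA.

The main concern is that RepeatScout might miss repeats in unassembled reads. However, its seeds are only about 15 bases long, and a 367 bp read comfortably exceeds the 100 bp minimum. An 8 kb retrotransposon will emerge in pieces, but each piece of an abundant family is sampled many times, and CAP3 can join overlapping ones. Fragmentation thus affects full-length reconstruction much more than detection. To overturn the ranking, a missed class would need to rival the LTR elements, occupying roughly 100 Mbp while remaining too rare or divergent per family to be found. That is unlikely in a cereal, although agreement between sets cannot exclude shared blind spots.

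The libraries can be taken as a reproducible, broadly representative catalogue of teff's abundant repeats. These make up about a quarter of the genome, roughly 180 Mbp, with LTR retrotransposons the largest component. Total repeat content will be higher, because low-copy and highly decayed elements fall outside the survey's reach.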